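When an inhibitor shuts down one source of a signal and stirs up another, subtraction makes the first source look smaller than it is. Ecologists face this when they add BES to oxygenated lake water to stop methane-producing microbes. BES can itself increase methane production, possibly by affecting photosynthetic bacteria, so a steady rate could conceal real inhibition. Even proof that the intended target was blocked would not rescue the calculation.

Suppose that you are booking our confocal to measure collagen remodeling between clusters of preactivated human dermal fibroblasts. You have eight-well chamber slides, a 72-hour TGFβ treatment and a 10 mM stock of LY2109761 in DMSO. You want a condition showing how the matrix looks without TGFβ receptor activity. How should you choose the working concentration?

Your collagen signal, like the lake's methane, carries no record of what produced it. If LY2109761 stimulates remodeling by another route, your images will suggest that the cells manage without the receptor.

It does so at high doses, probably through an unidentified second target. Remodeling is suppressed at about 2 µM, but at 20 µM the drug induces it through MEK–ERK, even with no TGFβ supplied. SMAD is silent and the cells are viable at both. Whereas the ecologists need independent evidence of their microbes, you have a lower dose range to work in.

Please find that range using remodeling as the readout. Prepare threefold steps from 0.25 to 20 µM, match DMSO at no more than 0.2%, and dose 90 minutes before TGFβ. Include chambers with inhibitor alone, especially at the top dose, and don't assume that 10 µM is safe. Adopt the lowest nontoxic concentration that shuts off SMAD and reduces remodeling without increasing phospho-ERK.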